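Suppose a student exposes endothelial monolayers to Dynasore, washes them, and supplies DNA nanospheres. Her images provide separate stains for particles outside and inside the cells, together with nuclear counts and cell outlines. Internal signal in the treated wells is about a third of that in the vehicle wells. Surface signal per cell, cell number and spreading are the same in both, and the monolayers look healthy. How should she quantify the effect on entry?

Divide the internal signal per treated cell by the internal signal per vehicle cell, and subtract the result from one. Here that gives a reduction of about two thirds.

This calculation can exaggerate a block when inhibitor pretreatment also lowers the surface signal, as it can with DNA nanostructures on endothelial cells, because uptake depends on the amount bound. Her cells, however, are healthy, equally numerous and carry just as much on their surfaces. No correction for binding is needed, and she should conclude that Dynasore reduced entry by roughly two thirds.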